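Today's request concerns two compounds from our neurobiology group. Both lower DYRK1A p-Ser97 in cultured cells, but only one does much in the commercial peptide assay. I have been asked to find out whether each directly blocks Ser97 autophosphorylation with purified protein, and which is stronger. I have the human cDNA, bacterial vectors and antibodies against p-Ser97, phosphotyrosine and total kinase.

What protein could actually answer this? It must arrive with Ser97 mostly empty and still be able to fill it. Phosphatase-treated mature kinase fails the second requirement, because the event belongs to folding. Cold-grown wild type fails it too, although an ATP-induced band shift could fool me.

I'll therefore book the refrigerated shaker and make Y319D and Y319E in E. coli, using cold-shock constructs, 1 mM IPTG and 24 hours at 6 °C. The temperature delays Ser97 phosphorylation, and the negative charge imitates the activation-loop phosphotyrosine that it appears to depend on. I won't try this at Tyr321, where it causes aggregation.

After purifying cold, I'll check that the mutants gain p-Ser97 with ATP while wild type doesn't, then titrate both compounds against one mutant. ATP stays at 100 µM, since 1 mM can weaken inhibition. I'll fit (compound − no ATP)/(vehicle − no ATP) against dose, with tyrosine and peptide readouts alongside.

The apparently weak compound might prefer the folding intermediate, in which case a peptide assay could underrate it a hundredfold. I'd confirm that on wild type by adding it before cell-free translation.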